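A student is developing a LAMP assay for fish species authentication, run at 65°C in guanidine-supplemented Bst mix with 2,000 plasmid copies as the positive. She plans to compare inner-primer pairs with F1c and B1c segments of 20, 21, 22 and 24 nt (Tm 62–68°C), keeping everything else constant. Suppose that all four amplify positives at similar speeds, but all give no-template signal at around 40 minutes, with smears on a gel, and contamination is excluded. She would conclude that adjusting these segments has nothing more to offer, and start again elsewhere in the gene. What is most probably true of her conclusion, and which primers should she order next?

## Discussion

What makes the product if there is no template? With contamination excluded, it is almost certainly the primers. They are concentrated, and Bst has forty minutes to extend them on each other. Each extension makes a new possible template. Smears fit that picture. Is guanidine to blame? I doubt it, since it generally speeds true amplification without much extra background.

So what did her comparison test? All four pairs share their F2 and B2 ends. A bad interaction there could seed the same background every time, which would favour redesign. But they also share a core of about 20 nt in each tail. And every tail melts near the reaction temperature. She has tried four versions of a fairly sticky segment.

Why would that matter? An accidental product needs to keep priming to become exponential. Copied tails can help by pairing with other products or folding back. If 20 nt already suffices, adding four more should change little. The flat result could just be a plateau.

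Would much shorter tails kill the real reaction too? Not necessarily. On a true amplicon, F1c finds a perfect partner nearby on the same strand. Such a stem can be more stable than the Tm for two free strands suggests. Imperfect contacts between separate primers lack that advantage. So I expect some room to weaken the background before losing the positive.

Her conclusion is most probably premature, though I am only moderately confident that shortening will cure the problem. I would keep the site and order FIP and BIP pairs with F1c and B1c segments of about 12, 14, 16 and 18 nt, leaving F2 and B2 unchanged. She should choose by the time gap between the 2,000 copy positive and replicated blanks, and move elsewhere only if that gap never widens.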